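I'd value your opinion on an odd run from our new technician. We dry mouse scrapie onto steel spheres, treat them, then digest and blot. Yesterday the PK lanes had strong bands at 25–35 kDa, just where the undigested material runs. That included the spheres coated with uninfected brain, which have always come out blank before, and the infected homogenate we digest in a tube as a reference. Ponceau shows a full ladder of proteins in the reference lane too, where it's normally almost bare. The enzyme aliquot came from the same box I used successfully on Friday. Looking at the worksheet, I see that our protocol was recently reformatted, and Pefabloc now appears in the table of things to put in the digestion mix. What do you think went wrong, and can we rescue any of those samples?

The Pefabloc almost certainly went in with the PK and inhibited it. It is the stop reagent and belongs after the incubation. Surviving PrP in the uninfected samples and a full Ponceau ladder both show that digestion failed, and the tube reference rules out the spheres. Ask the technician to talk you through the additions, though it sounds as if they followed a faulty worksheet faithfully.

A missed or wrongly diluted PK addition is the next possibility, with a bad aliquot or cold heating block less likely. To check, digest normal homogenate with yesterday's PK with and without Pefabloc, alongside a fresh aliquot and a no-enzyme tube. A stained gel is enough. If only the Pefabloc and no-enzyme lanes keep their ladders, you have your answer.

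Rescue depends on how far each sample got:

- Spare treated spheres or homogenate that never entered the mix can be digested normally.
- Digests not yet heated in sample buffer are probably recoverable. Pefabloc inactivates PK irreversibly and some will remain active, so remove it before adding fresh enzyme. Pellet the PrP aggregates by your usual method, or phosphotungstate precipitation, resuspend in fresh buffer and redigest with the rinsed sphere. Keep the liquid until it has been pelleted, as it may hold released PrP. Take both controls through first, and regard the results as qualitative.
- Anything heated in SDS sample buffer can't be rescued for this assay, because denatured scrapie PrP loses its protease resistance. Redigesting would give blanks that look like successful decontamination.

Yesterday's blot shows only total PrP, so mark the run invalid and repeat anything you need to quantify. Move Pefabloc to its own numbered step after the incubation, and keep the tube off the bench until then. I'd also compare the rest of the reformatted protocol with the original, and check any other runs that used it.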